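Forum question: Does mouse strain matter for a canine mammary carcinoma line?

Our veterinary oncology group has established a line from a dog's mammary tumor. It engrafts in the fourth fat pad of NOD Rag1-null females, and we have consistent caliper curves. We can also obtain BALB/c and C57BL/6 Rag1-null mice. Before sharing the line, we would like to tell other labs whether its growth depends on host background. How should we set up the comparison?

Best answer: Most people would put the cells into the fat pad of all three strains and compare curves. If those curves overlap, however, you still won't know whether background matters elsewhere. With the human line MDA-MB-231, strains can look alike in the fat pad yet differ under the skin. Switching entirely to the flank is no cure, because a host stromal gene can have an effect detectable only in the fat pad.

So test every strain at both sites. The evidence comes from one human line and may not carry over to yours, which this design lets you check.

Begin with a pilot at both sites to estimate growth rate and the variance for choosing group sizes. Then randomize age-matched females within each strain to flank or fourth fat pad, giving six groups. Use the same preparation and dose throughout, starting at 2.5 million cells in 100 µL of PBS. Leave out Matrigel if the cells engraft without it, as added matrix might conceal stromal differences.

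Measure for four weeks, taking volume as length × width²/2. Compare sites around day 21, or earlier if your pilot tumors approach 500 mm³ sooner, since ulceration and necrosis then interfere.

Fit log volume against strain, site, time and all their interactions, with a random effect for mouse. Test the strain-by-site term itself, and give strain ratios with confidence intervals for each site. If you add histology, nest images within tumors.

Use NOD versus C57BL/6 in the flank to check that you can see a host effect, expecting NOD tumors to be larger. If your line shows no gap, the same comparison with MDA-MB-231 can help you judge whether the assay is responsible.

When you share the line, attach the site, dose and time to any statement that the strains performed alike.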